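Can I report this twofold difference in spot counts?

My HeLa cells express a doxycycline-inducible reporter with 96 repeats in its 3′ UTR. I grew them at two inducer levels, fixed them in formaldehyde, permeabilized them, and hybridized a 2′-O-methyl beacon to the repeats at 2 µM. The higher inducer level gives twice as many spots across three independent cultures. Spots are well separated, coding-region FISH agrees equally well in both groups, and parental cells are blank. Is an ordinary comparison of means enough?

Yes, compare the means and report the difference. Beacons like yours can raise target mRNA and protein when loaded into living cells at micromolar doses, possibly by stabilizing the transcript. In that setting, you would need an expression control without probe even if FISH agreed.

Your cells were fixed before they met the beacon, so transcription and turnover had already stopped. Your FISH and parental controls cover detection. Average the spots per cell within each culture, treat cultures as replicates, and give the fold change with its confidence interval.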